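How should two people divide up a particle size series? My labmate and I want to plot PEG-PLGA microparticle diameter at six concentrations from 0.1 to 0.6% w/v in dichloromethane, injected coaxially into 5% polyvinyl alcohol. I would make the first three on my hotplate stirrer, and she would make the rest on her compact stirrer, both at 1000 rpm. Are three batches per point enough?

Your stirrer changes exactly where the low concentrations end and the high ones begin. A change of stirrer can by itself shift mean diameter by roughly a third at an identical setting, which could create a trend or flatten a real one. Extra batches per point won't separate the two. Whether your units differ is an open question, as the evidence covers only two models at a single speed and formulation.

To find out, make three independent 0.1% batches on each, sharing the setting, bar, vessel and needle. Size at least 200 particles per stirrer, and note actual bar speed and bath temperature. Combine your data only if the difference between stirrers and the scatter among batch means are both well under the smallest step you want to resolve.

Should the difference exceed the scatter, you could try all six concentrations on both, fitting concentration, stirrer and their interaction. That doubles the combinations, though. I would put every batch on one stirrer with fixed accessories, and have one person prepare while the other images.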